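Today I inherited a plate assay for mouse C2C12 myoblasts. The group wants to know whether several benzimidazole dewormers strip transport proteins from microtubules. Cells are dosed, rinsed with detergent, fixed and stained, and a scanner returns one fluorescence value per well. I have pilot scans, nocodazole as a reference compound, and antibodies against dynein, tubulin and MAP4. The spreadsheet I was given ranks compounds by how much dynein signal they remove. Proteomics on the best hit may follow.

First I must replace the dynein score with tubulin and MAP4, and look at where the retained dynein sits. The scanner adds up everything left in a well, including nuclei. Nocodazole can move dynein to the nuclear envelope, which withstands detergent, and dynactin, BICD2 and LIS1 apparently go with it. What I measure is gain on surviving structures minus loss from microtubules. An effective compound could therefore brighten the well and come last in the ranking.

The fractionation evidence comes from a single human line, and the partners' movement is partly inferred. Mouse myoblasts may differ, and cell-cycle stage may matter, so I will match confluence and measure the effect myself.

1. I will titrate nocodazole against tubulin staining from 6 µM for an hour, accepting a few stable fibres. Each plate also gets vehicle and 6 µM taxol for 30 minutes.
2. I will extract at 4°C for five minutes with 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA, 30% glycerol and 0.1% each of NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol.
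3. I will dissolve sister residues in 8 M urea and confirm tubulin and MAP4 loss by blot. Plate scores will be log2(compound/vehicle) of signal per cell. MAP4 needs tubulin beside it, because taxol displaces it without removing microtubules.
4. I will image treated and untreated cells, both extracted and unextracted, starting with the nuclear rim wherever dynein climbs.
5. If proteomics follows, I will mix isotope-labelled residues equally and rank normalised replicate log2 ratios by depletion. I will test sliding windows of ten for microtubule annotation enrichment and stop where ten successive windows lack it.

My report will treat losses as likely microtubule association and coordinated gains as likely relocation. I cannot call anything a non-binder just because it fails to fall, especially as weak binders may rinse away.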